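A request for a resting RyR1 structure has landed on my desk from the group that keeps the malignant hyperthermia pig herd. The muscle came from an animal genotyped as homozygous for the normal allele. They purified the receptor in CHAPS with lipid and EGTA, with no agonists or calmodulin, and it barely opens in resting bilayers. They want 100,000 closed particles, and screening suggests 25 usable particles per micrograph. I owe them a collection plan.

A hasty estimate would see malignant hyperthermia next to CHAPS, predict mostly open channels, and book several times too much microscope time. That concern belongs to sensitized receptors. CHAPS with lipid seems to favor opening, and a mutation that weakens closed-state contacts can let it tip the population, despite silent resting recordings. For such a mutant, I would want mildly stimulated bilayer data and a matched wild-type sample before predicting anything.

This animal has two normal alleles, though. Its receptor is wild type, which is expected to stay closed in this preparation with calcium chelated. I can take the ordinary route.

1. I will plan on one dominant closed class, in agreement with the resting recordings. Extra stimulated recordings would not change this booking.

2. I will keep the buffer as it is. They want only the closed state, and adding calcium-free calmodulin could open some of the wild-type channels.

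3. I will classify the first batch of images as usual, to confirm the yield and check the spread of orientations.

4. I will calculate micrographs as N/(p × f), where N is the particle target, p is the usable count per micrograph, and f is the closed fraction. With f near one, 100,000/(25 × 1) gives 4,000. I will add a modest allowance for bad ice.

5. I will verify the state from the inner helices and gate radius, because the outline of the cytosolic region is not enough to establish it.

6. I will record the detergent, buffer, grid support and processing with the map, so that any later work on affected animals can match them.

My reply will ask for a little over 4,000 micrographs and tell them to expect a closed structure.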